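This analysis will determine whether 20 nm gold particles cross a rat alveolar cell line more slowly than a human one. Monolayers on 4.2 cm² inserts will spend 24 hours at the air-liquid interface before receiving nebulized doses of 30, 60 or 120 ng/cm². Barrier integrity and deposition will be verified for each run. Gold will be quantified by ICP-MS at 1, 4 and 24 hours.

Surface liquid depth will be reported before any comparison of transport. Lines can differ severalfold in depth, so matched deposition does not guarantee matched concentration or travel distance.

At exposure time, liquid will be pipetted from ten unrinsed spares per line. Depth (µm) will be calculated as 10 × volume (µL) / 4.2 and summarized by mean and standard deviation. Values below about 10 µm will be given as upper bounds. After adding the measured nebulized depth, we will estimate concentration (µg/mL) as 10 × dose (ng/cm²) / total depth.

Exposed inserts will have their undersides washed and enter fresh plates immediately. Gold in two pooled apical rinses, cells and basal medium will be reported separately, and the sum checked against empty-well deposition. Only doses giving dose-independent translocated fractions in both lines will be compared.

Prolonged apical retention with later convergence in the deeper-layered line will be flagged as a possible liquid effect. Because causation is unproven, we will apply no numerical correction. Attributing the lag to cells will require that it persist at equalized depth with intact barriers.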